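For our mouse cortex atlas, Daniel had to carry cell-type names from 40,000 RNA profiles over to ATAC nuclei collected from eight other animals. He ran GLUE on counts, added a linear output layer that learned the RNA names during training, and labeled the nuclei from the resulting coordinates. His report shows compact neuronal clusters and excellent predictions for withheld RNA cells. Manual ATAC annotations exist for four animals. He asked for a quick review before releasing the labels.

The release should wait for a comparison with plain GLUE. Withheld RNA cells show that the model recognizes expression profiles, but they leave its performance on chromatin unmeasured. An added RNA classifier usually fails to improve transfer, and GLUE is particularly prone to losing accuracy, even for types both assays contain. One untested explanation is that the extra loss favors RNA distinctions at the expense of alignment.

We recommend the following revision.

1. Daniel should retrain without the output layer, retaining the counts and prior peak–gene graph. This becomes the default model for release.
2. He should introduce the names afterward, through a classifier that consults each nucleus's 30 nearest RNA neighbors.
3. He can treat his version as a challenger, with the objective L = L_GLUE + λ × RNA cross-entropy. Every weight, including zero, needs the same seeds and neighbor readout, so that supervision is the only difference.
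4. After confirming that the manual annotations were made independently of his model, he should score the ATAC nuclei. For each shared type, he divides the number correctly labeled by the number annotated as that type, then averages the fractions.
5. He should choose λ on two animals and measure its seed-matched advantage on the remaining two. The layer earns its place only if that advantage is greater than ordinary variation between runs.

He should also inspect any types found only in ATAC, because supervision can make a model worse at flagging them as uncertain. If both versions struggle, correlating expression with gene activity for each type across 2,000 variable genes can reveal where the assays themselves disagree.

We expect plain GLUE to win, although only his runs can give the margin in this tissue. A tuned weight could behave differently, and the verdict would not extend to scDML, which can gain substantially from labels.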